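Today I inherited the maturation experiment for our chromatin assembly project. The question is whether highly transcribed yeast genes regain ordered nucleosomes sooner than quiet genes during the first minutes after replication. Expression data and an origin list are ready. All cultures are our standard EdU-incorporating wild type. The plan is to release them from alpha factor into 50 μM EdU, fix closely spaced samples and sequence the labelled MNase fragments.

Catching the youngest DNA comes first, so I will concentrate my samples at the very start of S phase. Organization returns with a half-time of roughly two minutes, leaving little to see after five.

Is there any reason to distrust the label? There would be if I were releasing cac1Δ cells, because this dose can provoke their checkpoint and seriously hinder replication. I would then shift mutant and control from heavy to light isotopes and recover replicated DNA on CsCl gradients. But my comparison is between genes within wild-type cells, which tolerate these conditions. Gradients would give about a third of the enrichment and nothing younger than about five minutes, whereas EdU reaches about three.

The plan therefore stands. I will digest with MNase, save some input, attach biotin to the labelled DNA and capture it on streptavidin. For DNA age, I will take the one-sided distance from isolated origins that contains half the reads and divide by about 1.6 kb/min. Then I can compare promoter-aligned peaks with input for each expression class at matched ages.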